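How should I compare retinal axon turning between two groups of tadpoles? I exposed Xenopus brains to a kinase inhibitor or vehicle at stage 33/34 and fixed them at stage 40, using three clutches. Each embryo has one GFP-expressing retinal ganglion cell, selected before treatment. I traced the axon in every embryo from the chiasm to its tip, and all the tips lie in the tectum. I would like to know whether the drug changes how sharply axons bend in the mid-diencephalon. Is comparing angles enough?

Yes, compare the turn angles, with one value per embryo.

Angles can mislead when a whole tract is filled with dye. Many axons may stop at the bend while the others turn correctly and reach the tectum, so the angle describes only the successful ones. For that kind of image, you would divide the tract's greatest width beyond the turn by its width at the turn to detect thinning. You, however, chose one cell per embryo before treatment and followed every axon into the tectum. None of your labeled axons stopped at the turn, and the width of a single axon would tell you nothing about passage.

1. Have a colleague code the files so that you cannot tell which embryos received the drug.
2. Orient every stack to the same lateral view, since tilt changes the apparent angle.
3. Locate the turn from anatomical landmarks established in the controls.
4. Choose a segment length using a few controls, and keep it fixed. Fit one line to the axon over that length just before the turn and another just after it.
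5. Record the change in heading, with zero meaning straight ahead and positive values meaning a caudal turn. Note any loops or detours separately.
6. Plot every embryo by treatment and clutch. Look at the spread as well as the mean, because a drug could make turning less precise without shifting its average.
7. Fit a linear model of angle on treatment, with clutch as a blocking factor, and check the residuals. Report the difference in degrees with its 95% confidence interval.

State in the results that all traced axons reached the tectum, so readers know that the angles represent your entire labeled sample.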